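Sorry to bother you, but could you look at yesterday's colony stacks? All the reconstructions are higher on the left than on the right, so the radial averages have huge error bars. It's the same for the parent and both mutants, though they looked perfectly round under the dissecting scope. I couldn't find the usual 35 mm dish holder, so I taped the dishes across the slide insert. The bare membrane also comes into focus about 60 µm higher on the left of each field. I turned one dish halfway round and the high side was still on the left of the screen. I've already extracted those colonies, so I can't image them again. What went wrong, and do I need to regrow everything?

You probably don't need to regrow anything. From your description, the taped mounting tilted the dishes: the bare membrane slopes too, and sloping agar would have switched sides when you turned the dish.

- Working on copies, fit a plane to bare membrane around each colony, excluding the colony itself.
- Subtract it from the height map, then redo the centres and radial averages. If the tilt exceeds about five degrees (60 µm across roughly 700 µm), rotate the calibrated stack instead.
- Check that the membrane is flat and the left and right profiles roughly agree.

Only replace colonies whose stacks cut off the top or miss too much membrane to fit a plane. Your extracts are unaffected. Next time, use the proper holder and check membrane focus at three points before scanning.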